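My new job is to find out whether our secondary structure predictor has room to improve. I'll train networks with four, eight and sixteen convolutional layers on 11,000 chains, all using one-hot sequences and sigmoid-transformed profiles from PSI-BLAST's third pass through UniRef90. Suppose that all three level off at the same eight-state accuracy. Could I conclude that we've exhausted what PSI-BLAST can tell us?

All the models would inherit one summary of the data, made by a recipe suited to detecting faint kinship. Whatever such a summary discards is unavailable to every model, however large. In our case, remote relatives with different local structures probably drown out some of what close ones reveal, and the sigmoid makes strong scores look alike. I could mistake a ceiling imposed by preprocessing for the limit of the method, and quit too soon.

So I need to vary the input as well. The first two profiles, stacked, can outperform the third by approaching two points, and unsquashed scores may be slightly better. Reports from other groups disagree, which makes our own check necessary. I'll hold depth at eight layers, save rounds 1 and 2, and concatenate their raw log-odds. Then I'll compare rounds and scaling one at a time on validation data, with several seeds and a bootstrap over chains.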